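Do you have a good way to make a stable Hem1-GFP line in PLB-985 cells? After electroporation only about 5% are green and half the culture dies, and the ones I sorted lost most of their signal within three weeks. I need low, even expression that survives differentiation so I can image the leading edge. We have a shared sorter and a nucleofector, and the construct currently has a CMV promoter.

I'd switch to lentivirus and replace the CMV promoter. CMV tends to silence in myeloid cells, and most of the green cells you sorted probably never integrated the plasmid. Use EF1α, or PGK for lower expression, ideally with an upstream UCOE to resist silencing. Hem1-GFP is about 4.1 kb, so keep the rest of the vector lean and expect a modest titre.

Package in 293T cells with VSV-G under your lentiviral biosafety approval, harvest at 48 and 72 hours, and concentrate 20 to 50 fold. Spin about 250,000 healthy, log-phase cells with virus and 4 to 8 µg/ml polybrene at 1,000 g for 60 to 90 minutes at around 32°C, then change the medium the next morning. Try several doses and keep the one giving 10 to 30% green cells, since most of those will carry a single copy.

After 7 to 10 days, sort narrow dim and medium gates against untransduced cells, collecting at least 50,000 of each into medium with 20% serum. Sort again two weeks later if the spread is wide. Pools are safer than clones, which vary in how they differentiate and migrate. Freeze plenty of early vials and thaw afresh every month or two.

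Choose between pools after differentiation, using 1.3% DMSO for about five days. Check CD11b, then look by TIRF on fibronectin with 10 to 100 nM fMLP, and keep the dimmest pool that shows clear leading edge waves and moves like the parent line. Differentiation changes both expression and autofluorescence, so judge on the microscope.

If virus isn't an option, nucleofect a piggyBac version with transposase, starting from the manufacturer's HL-60 protocol. Use about 2 µg of endotoxin-free DNA per two million cells, transfer immediately to warm medium, and wait two weeks before sorting. Even 5% delivery is workable that way. If you need truly native levels, knock GFP into the C terminus of NCKAP1L, though that takes longer and is dimmer.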